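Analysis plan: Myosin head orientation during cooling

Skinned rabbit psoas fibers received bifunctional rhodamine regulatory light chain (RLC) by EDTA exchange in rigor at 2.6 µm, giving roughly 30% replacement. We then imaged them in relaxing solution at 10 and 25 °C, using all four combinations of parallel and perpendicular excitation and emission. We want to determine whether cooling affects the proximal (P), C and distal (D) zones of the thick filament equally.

These images arise from probe incorporation during exchange, probe orientation during imaging, and optical blur. Incorporation should favor the P-zone, since 1.1 µm thin filaments stopped about 0.2 µm short of the M-line. Easy access outside overlap seems to count for more than any RLC loosening in strained heads. We will therefore not interpret central brightness as a distinct conformation.

We will first measure the point spread function (PSF) and fit total intensity with a blurred model containing one density, ρ, per zone. Nonspecific binding will start at 10%. Because reports of the bias conflict, and blur alone dims filament tips, we will test this fit against uniform labeling.

Our structural outcome will be the intensity-normalized order parameter P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between probe and filament axis. At each temperature, zonal values will be fitted through the convolution relation observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

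We will report results under both density models, expecting little difference, and verify that sarcomere averages match whole-fiber measurements.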